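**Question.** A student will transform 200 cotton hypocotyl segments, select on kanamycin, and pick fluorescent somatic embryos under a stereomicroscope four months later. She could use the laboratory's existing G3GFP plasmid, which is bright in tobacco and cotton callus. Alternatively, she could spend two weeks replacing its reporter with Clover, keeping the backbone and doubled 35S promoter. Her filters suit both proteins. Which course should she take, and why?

**Model answer.** The evidence for the ready-made option comes from tissues other than the one to be screened. Such tests show that a construct works, but markers that look alike before cells differentiate may look quite different afterwards.

Her evidence comes from tobacco and callus, while her decisions will be made on embryos. If the reporter weakens in between, she will discard true transformants as escapes or silenced lines, losing four months to save two weeks.

Which protein weakens cannot be deduced, because the cause is unknown. Observation in cotton, so far in one cultivar, shows that G3GFP goes pale in embryos while Clover and sfGFP stay strong. Since vector and promoter are the same, general inactivity of doubled 35S cannot be the explanation.

She should therefore make the Clover construct, using tobacco only to confirm that it functions. To verify it in her own material, she should image several independent lines as callus, embryos and regenerated organs, at fixed settings and with empty-vector background subtracted. Any dim material should go to PCR and western blot before she calls it untransformed or silenced.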